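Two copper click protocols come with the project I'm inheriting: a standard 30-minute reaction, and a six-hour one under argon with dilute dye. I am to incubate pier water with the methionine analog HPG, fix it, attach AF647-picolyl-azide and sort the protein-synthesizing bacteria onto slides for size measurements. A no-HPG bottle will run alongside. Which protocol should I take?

Copper toxicity would be most people's objection to either, but these cells will already be fixed.

I am, though, selecting small things by their individual fluorescence. That goes wrong when each holds so little label that it barely rises above instrument noise. Free virions are in that position, and can be missed after a short click, which is why sorting them starts with six oxygen-free hours and 0.1 µM dye.

My targets are whole bacteria, with vastly more protein apiece, and cells usually label adequately in half an hour. The longer procedure would spend a day on sensitivity that I don't need. I'll click for 30 minutes, wash, gate against the no-HPG bottle and sort.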